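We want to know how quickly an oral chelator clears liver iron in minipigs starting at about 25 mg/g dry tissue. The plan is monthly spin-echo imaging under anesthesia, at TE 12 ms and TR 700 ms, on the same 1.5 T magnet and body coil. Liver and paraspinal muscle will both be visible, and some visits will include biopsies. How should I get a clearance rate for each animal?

Settle the iron calibration first, because every rate inherits its errors. It is customary to divide liver by muscle to remove arbitrary scaling. However, on at least one 1.5 T system, this worsens the biopsy fit in minipigs at TE 12 ms, TR 300–1000 ms and iron up to 34 mg/g. At your TR, the cost is a few hundredths of R².

Hold the gain constant and image a phantom monthly. Record means from 10 × 10 mm liver and muscle regions on one slice, away from vessels and artifacts. Fit ln(biopsy iron) = a + bL, where L is the undivided liver mean.

Once several sessions are available, predict each pig from a fit to all the others, and repeat with liver/muscle. Equal or better predictions from the ratio, or session shifts shared by both tissues, would be grounds to use it instead.

Otherwise, with a steady phantom, convert every scan using exp(a + bL). Regress each animal's estimates on time, and report the decline in mg/g per month.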